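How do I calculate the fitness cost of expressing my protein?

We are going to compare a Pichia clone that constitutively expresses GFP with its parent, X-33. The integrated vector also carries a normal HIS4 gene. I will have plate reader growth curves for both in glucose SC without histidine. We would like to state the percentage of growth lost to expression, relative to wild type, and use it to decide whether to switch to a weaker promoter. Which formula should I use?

Use cost = 100 × (1 − μclone/μparent), where each μ is the exponential slope of ln(OD) against time, but measure both in medium containing histidine.

Your denominator is the concern. X-33 grows more slowly in SC when histidine is omitted, so it makes a poor baseline there. One possible reason is its His4 C557G substitution. If that is the cause, the vector's HIS4 could give your clone an advantage that hides some of the expression cost. That rescue is not established, and you also cannot assume that the slowdown is equal in both strains and cancels out.

Fill replicate wells with the clone, X-33 and the ancestor Y-11430, each with and without histidine. Read them often enough to keep lag out of the fits. If X-33 responds and Y-11430 does not, the parent has its own limitation, while equal responses point toward general nutrition.

Keep X-33 as the denominator, since it shares your clone's 70-plus background mutations, but write "relative to parent." Y-11430 is the lineage's wild type. Choose your promoter using the cost measured with histidine.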